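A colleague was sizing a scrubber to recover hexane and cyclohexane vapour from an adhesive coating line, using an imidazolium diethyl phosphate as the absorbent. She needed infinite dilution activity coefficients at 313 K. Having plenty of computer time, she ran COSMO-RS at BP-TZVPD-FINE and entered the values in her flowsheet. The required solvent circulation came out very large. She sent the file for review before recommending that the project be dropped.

Raising the COSMO-RS level changes the bias in γ∞ without reliably shrinking it. In diethyl phosphate liquids, FINE tends to put alkanes about tenfold too high and cycloalkanes about fivefold, which would inflate her solvent flow. Its strength lies with alcohols, ketones and cyclic ethers. For hydrocarbons, the cheapest level, BP-SVP-AM1, usually comes closest, although it runs low, and BP-TZVP runs lower still.

She should rebuild the solutes and ions with AM1 geometries and BP/SVP COSMO single points, then rerun with the matching parametrization. If the ions are separate components, γ∞ must be halved unless the software has done so.

This ordering comes from pyrrolidinium and morpholinium salts, and reports from different labs are mixed, so it is only a starting assumption for imidazolium. To check it, she should run all three levels against measurements in a liquid with her anion and keep, for each family, the one with the smallest root mean square of ln(predicted/measured). Before judging the project, she should also size the scrubber with the BP-SVP-AM1 values doubled.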